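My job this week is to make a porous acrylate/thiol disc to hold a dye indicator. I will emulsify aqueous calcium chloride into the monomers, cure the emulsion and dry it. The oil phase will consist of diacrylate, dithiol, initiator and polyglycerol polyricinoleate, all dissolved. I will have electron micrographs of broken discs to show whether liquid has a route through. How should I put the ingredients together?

My instinct is to dissolve the surfactant in the monomers and then feed in the water. Is there anything here that argues against it?

The case I know where that goes wrong involves coated hydroxyapatite particles sharing the work with a little surfactant. Preliminary observations there are that surfactant added ahead of the water prevents a stable emulsion. Adding it just before the last water portion gives stability and, at moderate particle loads, connected pores. Labs differ in what they find, so with such a formulation I would check early, intermediate and final addition myself.

But everything in my oil phase is dissolved. There are no particles, so whatever causes that trouble between the two stabilizers cannot arise. My surfactant is the only thing protecting the droplets, and holding it back would leave the first water free to coalesce.

I will dissolve all the surfactant in the monomers at the start, add the water gradually while mixing, and then cure and image the discs as planned.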